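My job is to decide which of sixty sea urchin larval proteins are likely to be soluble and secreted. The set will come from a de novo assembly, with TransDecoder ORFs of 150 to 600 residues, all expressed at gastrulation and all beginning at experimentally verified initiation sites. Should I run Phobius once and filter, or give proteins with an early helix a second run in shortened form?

I'm feeding the output of a boundary finder to a predictor that cares about position, and a misplaced boundary can make such a predictor mislabel what it sees. Specifically, if TransDecoder starts too far upstream, Phobius may take a signal peptide for a transmembrane helix. Trimming to the methionine just before the helix is meant to undo that.

But this requires a wrong start, and all sixty of mine are backed by experiment. Whatever precedes an early helix is really translated. Cutting it off would create a sequence I have no evidence for, and might make a true anchor look cleavable.

So a single run it is. I'll use the unedited proteins and keep those with a signal peptide and no membrane helix.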